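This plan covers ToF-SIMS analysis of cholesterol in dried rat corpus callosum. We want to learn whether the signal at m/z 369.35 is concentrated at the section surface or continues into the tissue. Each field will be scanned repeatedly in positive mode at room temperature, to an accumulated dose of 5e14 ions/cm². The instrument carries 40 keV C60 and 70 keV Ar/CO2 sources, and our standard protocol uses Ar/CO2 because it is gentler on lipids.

We will keep the standard Ar/CO2 beam. Choosing it for gentleness costs cholesterol counts relative to C60 when dried brain is imaged once, at around 1e12 ions/cm², because most impacts then strike undamaged material. Our dose is 500 times higher, making this a depth profile. Later scans sample what earlier impacts have left behind, so low accumulated damage is a sound reason to use gas clusters. C60's single-pass advantage gives us no grounds to switch.

Cluster size will follow n = beam energy/(target energy per mass × mean constituent mass). For 70,000 eV, 0.35 eV/u and approximately 41 u, this is about 4,900.

We will profile five fields per section with fixed settings, calculate each scan's yield as counts/(scan dose × area), and plot it against accumulated dose. Other tissue lipid peaks will be plotted alongside to help distinguish a cholesterol-rich surface from a general loss of signal. We will report the ratio of initial to plateau yield, converting dose to depth only where crater depth has been measured.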